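Dear colleague,

Anyone reading a *Listeria* typing gel in haste would take the bands for serotype 1/2b as proof of that serotype. Yet some other strains have gained or lost marker genes and give identical bands. Repeating the PCR only repeats the mistake. A signature that works among familiar cases needs independent confirmation among unfamiliar ones, which brings me to your project.

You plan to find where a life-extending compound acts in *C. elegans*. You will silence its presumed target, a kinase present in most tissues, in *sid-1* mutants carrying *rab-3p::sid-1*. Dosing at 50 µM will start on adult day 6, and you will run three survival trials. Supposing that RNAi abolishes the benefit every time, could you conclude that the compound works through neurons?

You would be naming a tissue from one indirect sign, in animals well past their youth. Wherever other populations come to share such a sign, they are consistently mistaken for the expected one. Your promoter is the band pattern, and old worms are the unfamiliar strains, although what changes here is expression. Three agreeing trials could all overstate the neurons' role and send you looking for the drug's action in the wrong organ.

From about adult day 5, just before you start dosing, *rab-3* transgenes can be expressed in the intestine. A *rab-3p::sid-1* strain can also respond to intestinal RNAi. Your result would therefore place the kinase requirement in neurons, intestine or both. Check silencing of a fluorescent reporter in both tissues on days 6 and 10, and later if possible. Then give the compound to worms with intestine-only knockdown, using *nhx-2p::rde-1*. If the benefit disappears there too, the gut could account for your finding. If it survives verified knockdown, your neuronal claim is much stronger.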